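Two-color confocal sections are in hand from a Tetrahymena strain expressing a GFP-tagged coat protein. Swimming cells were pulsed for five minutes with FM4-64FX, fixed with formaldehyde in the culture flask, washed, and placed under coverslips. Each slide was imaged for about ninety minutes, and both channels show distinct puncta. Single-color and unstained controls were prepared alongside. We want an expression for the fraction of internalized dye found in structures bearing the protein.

The standard approach scores every intact cell, and its weakness is that all bright internal dye counts, whatever compartment holds it. That matters in live, immobilized Tetrahymena, which can develop apparent multivesicular phagosomes that gather FM4-64 as the mount ages, especially in polyethylene oxide. There, one inspects the dye channel and keeps only cells with few or none.

These cells, however, were fixed before they met a coverslip. They cannot build compartments in response to mounting, so the standard approach is right, and it follows from how the image forms.

1. Each pixel records fluorescence from labeled material plus background. Use the controls to assess autofluorescence and bleed-through, confirm that the channels are aligned and unsaturated, and subtract background. Call the remaining intensities R and G.

2. Dye at the surface has not been internalized. Outline the interior of every intact, well-focused cell, regardless of how much overlap it shows.

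3. Labeled organelles are brighter than their surroundings. Threshold each channel separately, using a consistent rule, to obtain a red mask and a green mask.

4. Intensity is roughly proportional to the amount of dye. The sum of R over the red mask therefore represents the dye in labeled structures.

5. The portion coinciding with the protein lies in pixels belonging to both masks. Hence, dye overlap = (sum of R in both masks) / (sum of R in the red mask).

6. By the same reasoning, protein overlap = (sum of G in both masks) / (sum of G in the green mask).

7. Calculate both values for each cell, and summarize them across independent cultures.

The first ratio answers the question, within the resolution of the microscope. Ordinary care over bleaching and preservation still applies, but ninety minutes on the slide gives no reason to exclude cells for mounting stress.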